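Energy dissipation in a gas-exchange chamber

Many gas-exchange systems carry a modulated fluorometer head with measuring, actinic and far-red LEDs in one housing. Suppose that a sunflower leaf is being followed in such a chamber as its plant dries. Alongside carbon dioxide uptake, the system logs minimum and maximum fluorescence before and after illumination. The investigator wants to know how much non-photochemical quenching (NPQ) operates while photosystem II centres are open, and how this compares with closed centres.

It is tempting to take the logged minima at face value. However, switching on an internal far-red source can raise the measuring intensity, so that Fo′ reads high against dark-adapted Fo. Their true difference is small, and with modest quenching a 2% inflation can conceal a quarter or more of open-centre NPQ. The effect is not established for every instrument, so begin by testing yours.

Clamp an inert fluorescent standard in the chamber at your working settings. Its signal with far-red on, divided by that with far-red off, is the factor g. A leaf cannot serve, because its centres respond to far-red. Repeat with a non-fluorescent blank to detect additive offsets.

Next, obtain Fo and Fm from the dark-adapted leaf. Induce quenching at several intensities of red light, leaving blue off to avoid chloroplast movement. After each, read Fo′ during roughly ten seconds of far-red, then F′ just before a saturating pulse and Fm′ within it. Continue pulsing every 30 seconds for five minutes of recovery.

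Divide everything recorded under far-red by g, unless the standard showed no change. Then remove a constant photosystem I signal from all readings. This depends on the detection band, so measure it or explore values near 30% of Fo. Calculate:

NPQopen = (Fo/Fo′ − 1) × Fm/Fo

NPQclosed = Fm/Fm′ − 1

Dropping Fm/Fo makes the open value at least five times too small in healthy leaves.

Finally, because quenching can relax while centres reopen, regress Fm/F′ − 1 on NPQclosed. Both members of each pair fall within one second, with the open state first. The slope should reproduce NPQopen/NPQclosed, and the intercept should lie near Fm/Fo − 1. Centres must be almost fully and equally open, so omit points under actinic light. Give each leaf its own fit, as photoinhibition and state transitions can move the intercept. A ratio below one is plausible, but it varies among plants and its molecular cause is unsettled.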